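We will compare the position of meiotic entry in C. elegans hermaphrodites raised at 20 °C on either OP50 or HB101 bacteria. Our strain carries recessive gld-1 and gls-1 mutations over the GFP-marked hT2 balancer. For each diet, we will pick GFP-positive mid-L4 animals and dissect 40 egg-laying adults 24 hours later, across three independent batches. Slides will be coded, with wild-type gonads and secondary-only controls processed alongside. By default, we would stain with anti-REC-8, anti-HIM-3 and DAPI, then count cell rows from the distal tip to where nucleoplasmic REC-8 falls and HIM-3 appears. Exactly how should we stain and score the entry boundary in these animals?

The first thing to settle is which germlines you will be looking at. Loss of gld-1 can make germ cells leave meiosis and proliferate again, which would complicate any single boundary. However, your GFP-positive animals carry hT2, and homozygotes for the usual GFP-marked version die, so you are picking heterozygotes. Both mutations are recessive, and egg laying further confirms a functioning germline. You should therefore see the normal sequence of progenitor zone, transition zone and pachytene. A subtle dosage effect could shift the boundary, but the genotype is the same on both diets and would not invalidate the markers.

Diet can alter developmental rate, but picking at mid-L4 removes most of the accumulated difference. REC-8 persists on meiotic chromosomes, but you are scoring its nucleoplasmic pool alongside HIM-3, which resolves that ambiguity. Your wild-type gonads, secondary-only controls and coded slides cover staining failure and scorer bias.

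Dissect in buffer with levamisole, then use your usual formaldehyde fixation and cold methanol permeabilization for these antibodies. Block, incubate with anti-REC-8 and anti-HIM-3 from different hosts overnight at 4 °C, and add cross-adsorbed secondaries and DAPI. Process both diets together and collect z-stacks through one intact distal arm per animal with identical settings.

Count the nuclei at the distal tip as row one. Since the switch is staggered over a few rows, use one fixed rule: entry is the first row in which most nuclei have lost nucleoplasmic REC-8 and show chromosomal HIM-3. Crescent-shaped DAPI nuclei should appear nearby, typically around row 20. Compare diets with batch as a blocking factor.

There is little risk that the balanced mutations will obscure this boundary, so go ahead with your default staining and row counts.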